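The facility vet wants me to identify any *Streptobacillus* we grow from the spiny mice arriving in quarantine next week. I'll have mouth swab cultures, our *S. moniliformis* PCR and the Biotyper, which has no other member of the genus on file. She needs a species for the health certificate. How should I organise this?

I need to book sequencing now. Our library can give a sister species a convincing *S. moniliformis* score, and the PCR can back up the mistake. Not every lab sees the same thing, and the rate isn't established, so I'll test ours by sequencing several strong matches with a verified strain.

For each isolate, I want nearly all of 16S matching the type strain at 99.8% or higher, then placement within that species on a *groEL*, *recA* and *gyrB* tree. Until I have both, the certificate will say "*Streptobacillus* sp."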